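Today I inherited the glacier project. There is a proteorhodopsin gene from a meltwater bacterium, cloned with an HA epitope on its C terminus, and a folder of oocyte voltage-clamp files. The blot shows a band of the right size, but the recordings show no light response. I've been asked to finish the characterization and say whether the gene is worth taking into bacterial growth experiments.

The band only tells me that protein was made. HA looks harmless, but even an epitope that short can wipe out a rhodopsin's current, just as a fluorescent protein can. Repeating these injections would leave that possibility open.

So I need a clone with the stop codon back in its natural place. If that alone brings current, HA is the likely culprit. If it doesn't, I might simply have too little protein at the surface.

That means a second clone, made now. I'll put rat gastric H+/K+-ATPase β-subunit residues 1–105 and the first ten Coccomyxa rhodopsin residues ahead of my gene. Behind it go the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal, in that order. I'll clamp both clones, the HA version and a proven pump in oocytes from one frog.

The precedent is basically a single algal protein, so I can't count on rescue. For now I'll write "undetermined". Any growth experiments get untagged protein unless a tagged form proves active.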